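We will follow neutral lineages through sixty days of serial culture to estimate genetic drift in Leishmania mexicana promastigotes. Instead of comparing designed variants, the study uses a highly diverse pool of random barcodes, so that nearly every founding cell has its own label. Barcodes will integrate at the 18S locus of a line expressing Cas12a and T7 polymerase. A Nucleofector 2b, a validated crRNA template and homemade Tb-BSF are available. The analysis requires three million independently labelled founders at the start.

Founders will be generated by pairing Cas12a cutting with Lonza's Basic Parasite Nucleofector kit. Tb-BSF is roughly 20-fold less efficient on identical settings and would require hundreds of routine transfections. Assuming 1% efficiency, three kit cuvettes of 10⁸ cells should suffice, and six will be ordered. Each will receive one X-001 pulse in 120 µL, comprising cells in 100 µL of kit reagent and 20 µL containing 10 µg each of linearized donor and crRNA template. Because this rate is thinly documented, limiting dilution before appreciable growth will establish the actual founder count.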